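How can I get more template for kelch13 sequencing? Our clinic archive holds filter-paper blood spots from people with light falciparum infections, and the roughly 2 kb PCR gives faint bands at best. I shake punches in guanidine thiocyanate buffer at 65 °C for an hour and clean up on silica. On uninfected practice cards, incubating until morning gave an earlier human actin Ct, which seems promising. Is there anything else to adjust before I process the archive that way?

**Best answer:** Go to two hours and stop there. That modest extension helps the long kelch13 product, although it does little for short 18S targets. Purify as soon as it ends, and leave any cards you cannot finish that day dry.

Your practice cards only tell you about human DNA. The two kinds respond differently, for unknown reasons, and a night in hot guanidine thiocyanate can cut recovery of scarce parasite DNA by tens of times even as actin improves. You could use up the archive and get nothing to sequence.

This rests on one lab's work with cultured parasites, so check it locally. Extract at least three weakly positive spots at each of one and two hours, and run 18S in duplicate. With efficient amplification, the new yield relative to the old is roughly 2^(one-hour Ct − two-hour Ct). Then run kelch13 itself, because a short product may not predict a long one.

Include a weak parasite-positive spot and a blank every time. Good actin cannot rescue a run whose positive fails.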